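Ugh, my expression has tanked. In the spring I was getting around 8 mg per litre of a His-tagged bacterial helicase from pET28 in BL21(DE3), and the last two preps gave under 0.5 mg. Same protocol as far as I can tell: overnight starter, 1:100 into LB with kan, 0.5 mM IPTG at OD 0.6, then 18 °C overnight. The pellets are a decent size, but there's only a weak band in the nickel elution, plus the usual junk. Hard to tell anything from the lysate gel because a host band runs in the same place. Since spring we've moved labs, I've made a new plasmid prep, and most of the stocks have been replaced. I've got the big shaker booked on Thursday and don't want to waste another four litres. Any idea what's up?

My bet is that non-expressing cells are taking over, especially if you're starting from a glycerol stock. Before Thursday:

1. Transform fresh BL21(DE3), checking it isn't plain BL21, with both the new and spring plasmids if available. Sequence the new prep.
2. Grow starters with fresh kanamycin and 0.5% glucose to limit leaky expression. Induce 50 ml cultures, comparing your IPTG with a proven batch, and check the shaker really holds 18 °C.
3. Bind cleared lysates to fresh nickel resin and run the eluates to get around that host band. Check that buffers are near pH 8, with 10 to 20 mM imidazole and no EDTA.

Scale up whichever condition works. If none does, postpone and run an anti-His blot on soluble and pellet fractions to distinguish absent from insoluble protein.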